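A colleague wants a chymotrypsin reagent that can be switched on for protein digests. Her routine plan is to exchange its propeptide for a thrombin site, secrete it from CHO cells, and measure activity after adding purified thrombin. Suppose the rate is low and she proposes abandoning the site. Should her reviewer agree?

The reviewer should ask for a retest. In trypsin from HEK293T cells, substituting a prostate-specific antigen site for the acidic propeptide can sharply reduce activity after activation. With her enzyme, site and host, a similar penalty is only a risk. She should build signal peptide, trypsinogen's acidic segment, thrombin site and mature enzyme, so that cleavage exposes the N-terminal isoleucine. This also lets enterokinase activate it. She should keep the site until she has compared equal amounts of both versions, identically tagged, for cleavage and activity over 24 hours, with and without thrombin.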